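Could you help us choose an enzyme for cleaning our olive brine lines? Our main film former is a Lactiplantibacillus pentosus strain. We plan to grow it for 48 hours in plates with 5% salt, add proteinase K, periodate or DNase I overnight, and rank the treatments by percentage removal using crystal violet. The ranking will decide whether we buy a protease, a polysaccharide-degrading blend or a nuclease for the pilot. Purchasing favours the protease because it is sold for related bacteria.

A crystal violet reading arises from the biomass that survives washing multiplied by the dye each unit binds. Protease and periodate can raise it, possibly by loosening a layer that remains attached. Your ranking could therefore confuse dye uptake with cleaning, and related bacteria will not settle the choice. Keep the nuclease in contention, because DNA may be the scaffold at 48 hours and DNase can work in salty spent medium. Evidence for this pattern is limited, so check your strain as follows.

1. Extract matrix from density-matched biofilm and planktonic cells with cation exchange resin. Compare fluorescence near 280 nm excitation and 370 nm emission. Similar signals hint at ordinary surface protein, making DNA worth considering as the scaffold.

2. Run a time course and stain some wells at dosing. If the film is still accumulating, overnight treatment measures interference with development as well as removal.

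3. Give each reagent a control containing its complete buffer, plus cell-free blanks. Match any SDS, which can bind the dye.

4. Photograph the stained wells before dissolving the dye. Wider coverage may reveal rearrangement.

5. Calculate R = (treated absorbance − its blank)/(buffer control absorbance − its blank), and test in both directions. A value below one supports a role for the target in retaining or building biomass. A value above one proves neither growth nor absence of the target. For a value near one, confirm that the reagent works in your medium.

6. Check increases by attached cell counts or confocal biovolume. Equal or lower biomass points to altered dye binding, while higher biomass points to growth or better retention.

Pilot the enzyme class whose target proves important for keeping cells attached. If only DNase reduces the film, that means the nuclease. Before ordering in bulk, test the actual product at your real contact time, since brief treatment of rinsed surfaces may give a different pattern.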